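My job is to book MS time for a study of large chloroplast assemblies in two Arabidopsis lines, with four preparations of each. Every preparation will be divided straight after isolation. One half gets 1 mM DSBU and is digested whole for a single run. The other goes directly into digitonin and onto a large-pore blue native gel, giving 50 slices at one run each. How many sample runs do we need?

The count is only useful if the lanes contain protein, and this project involves both chemical fixation and mild solubilization. Fixed material can resist dissolving, probably because neighbouring proteins become stitched into a sheet. Digitonin extracts DSBU-treated chloroplasts poorly, so profiling those would mean 1% SDS and a dye-free gel run with 0.1% SDS at the cathode. Otherwise I could be booking weeks for depleted slices.

The resistance, however, needs cross-links in the membranes being extracted. Our split comes first, so the half destined for the gel never meets DSBU, and digitonin suits it as it does any untreated chloroplasts.

Eight lanes of 50 slices make 400 runs, and the whole digests add eight. I will book 408 sample runs, with our customary blanks, and keep the digitonin method.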